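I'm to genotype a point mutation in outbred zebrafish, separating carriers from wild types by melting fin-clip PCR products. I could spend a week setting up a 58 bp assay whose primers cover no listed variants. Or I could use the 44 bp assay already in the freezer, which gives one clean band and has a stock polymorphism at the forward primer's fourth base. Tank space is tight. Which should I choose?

With the freezer assay, two templates would share a tube without offering the primer the same target. Small differences in recovery can leave equal inputs looking very unequal. I'm reminded of transposon mapping in plants, where one end of an insertion may give abundant reads and the other none, probably because local sequence affects amplification and alignment.

If my mutation travels with the mismatch, carriers could look wild type and be discarded. If the normal allele does, they could look homozygous mutant. A clean band wouldn't reveal either problem.

Base four is near the 5' end, which feels harmless. Yet in plant melting assays even such a mismatch can pull a heterozygote toward the homozygote of the matched allele, probably by giving that allele a head start. The evidence is thin and my fish may escape, but I'll spend the week. I'll run the new assay on two dozen fish, repeat any extra heterozygote shapes, and sequence about 500 bp around the mutation from each curve group, including apparent homozygotes. If either primer covers a variant, I'll move it and revalidate.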